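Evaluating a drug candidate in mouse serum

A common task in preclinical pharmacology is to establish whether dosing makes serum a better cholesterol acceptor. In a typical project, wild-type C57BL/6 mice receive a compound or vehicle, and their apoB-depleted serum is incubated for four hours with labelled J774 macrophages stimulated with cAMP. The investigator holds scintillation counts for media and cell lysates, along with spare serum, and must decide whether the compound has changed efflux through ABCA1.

Counts in the medium accumulate from parallel processes. ABCA1 exports cholesterol to lipid-poor particles, while mature HDL acquires it chiefly in other ways. In mouse serum the latter processes dominate, possibly because pre-beta HDL is scarce, although that explanation is untested.

As a working rule, ABCA1 accounts for about 1 percentage point, with a range of 0-2, in a total of 10-12%. An investigator accustomed to human serum may assume several times as much, but even one third is probably excessive. A compound that doubled the ABCA1 component might merely shift the total from 11% to 12%, as would a modest change in the other routes. The component must therefore be estimated separately.

1. Remove apoB lipoproteins using 0.4 volumes of 20% PEG 8000, and prepare medium containing 2.8% supernatant.
2. Culture two sets of labelled cells for 16-18 hours, one with 0.3 mM cpt-cAMP and one without.
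3. Incubate each sample with both sets for four hours, using no fewer than three wells per set.
4. Convert counts to percent efflux, 100 × medium / (medium + lysate), and subtract that set's serum-free value.
5. Subtract the unstimulated mean from the stimulated mean. Tabulate this ABCA1 proxy, whatever its sign, beside the two totals.
6. Combine the sets' standard deviations and well numbers into a standard error, sqrt(s1²/n1 + s2²/n2).
7. Compare compound with vehicle, treating animals as the experimental units.

Drug effects may be fractions of a point, so preliminary estimates of variation should determine the numbers of wells and mice. Induction is best verified with lipid-free apoA-I, which should show a severalfold response even when serum shows almost none.

The working rule derives from one laboratory and should yield to local paired measurements. It cannot be assumed for other cells, other incubation times, or animals with substantially altered HDL, including human apoA-I transgenics.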